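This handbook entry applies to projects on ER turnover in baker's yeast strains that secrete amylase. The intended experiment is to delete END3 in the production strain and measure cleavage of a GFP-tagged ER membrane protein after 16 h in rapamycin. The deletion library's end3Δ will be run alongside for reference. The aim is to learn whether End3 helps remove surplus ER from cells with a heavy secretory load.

The cleavage signal builds up over hours of vacuolar delivery, so it depends on cells staying alive. Fresh S288c-derived end3Δ cells become too damaged for analysis by 16 h. The library strain looks much fitter, though this is an impression from images and growth of one strain. Production backgrounds need their own check.

1. Confirm the library deletion by PCR, and discard the strain if END3 remains, because it cannot serve as a reference.
2. Compare high-temperature growth of the library strain, its parent and two remakes in that parent. Resistance in the library strain when both remakes are sensitive marks it as unrepresentative.
3. Count dead cells in fresh production knockouts after 3 and 16 h in 200 ng/mL rapamycin. This matters most, because death can mimic blocked turnover.
4. If they survive, keep the cleavage assay, since it measures degradation.
5. If they die, limit the damage by depleting degron-tagged End3 and Pan1 with 250 μM IAA for 90 min. Add rapamycin and score Atg40-Atg11 colocalization at 3 h, with vehicle, pre-rapamycin and IAA-treated wild-type controls. Accept this early-step result only if controls rise and treated cells live.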